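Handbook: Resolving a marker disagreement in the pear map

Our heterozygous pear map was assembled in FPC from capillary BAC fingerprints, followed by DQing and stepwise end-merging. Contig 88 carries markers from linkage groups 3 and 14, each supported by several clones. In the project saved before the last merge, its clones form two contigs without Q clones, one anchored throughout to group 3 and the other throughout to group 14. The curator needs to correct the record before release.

The two parts were separate and consistently anchored until the last merge. Reviewing merges falls short when strong band sharing creates a false join in the initial build. Such joins tend to survive the DQer and stricter cutoffs, often leaving about 20% or more questionable (Q) clones. Here neither parent has Q clones or conflicting anchors, so the ordinary merge correction applies.

1. Find the join in the merge record, because this identifies the end clones responsible.
2. Undo that merge. The saved project already gives the boundary, so no search for an internal break is needed.
3. Confirm that each restored contig maps to one region, since clones can be misassigned during editing.
4. Record the rejected pair, so that nobody joins it again in a later round.
5. Review other merges accepted at that cutoff, because their support may be equally weak.

Labs have had mixed results in tracing where false joins arise. Check the saved builds and anchors afresh for each new conflict.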